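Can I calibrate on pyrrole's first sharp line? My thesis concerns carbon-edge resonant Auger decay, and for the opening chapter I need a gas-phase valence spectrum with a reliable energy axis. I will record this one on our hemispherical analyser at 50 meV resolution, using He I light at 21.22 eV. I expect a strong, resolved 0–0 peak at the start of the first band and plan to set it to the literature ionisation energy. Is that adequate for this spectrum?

Yes, use the 0–0 peak.

The trouble with that reference arises when pyrrole is excited at its carbon K-edge resonance. There the first band changes shape and its vibrational origin can become unidentifiable. Someone who picks a vibrationally excited peak in its place ends up with kinetic energies that are all too high. For those measurements, one overlays spectra taken on resonance and several eV below with identical settings. If the origin is lost, the first thing to try is the less changed second band's peak, with a check that it remains measurable and holds its position.

Your photons have an energy of 21.22 eV, whereas exciting a carbon 1s electron takes roughly 285 eV. No core-excited state can form. You are recording direct photoionisation, in which the origin dominates the first band and is a suitable reference.

The usual procedure is all you need:

1. Let the sample pressure settle, then record the valence region with fixed slits and pass energy.
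2. Fit the 0–0 peak to obtain its measured kinetic energy, KE_ref. It is the strong line at the high kinetic energy end of the first band.
3. Look up the binding energy of that same line, BE_ref, keeping all the digits that the source justifies. Use a correspondingly precise value for the He I photon energy.
4. Calculate Δ = (hν − BE_ref) − KE_ref and add it to every kinetic energy in the spectrum.
5. Subtract the corrected kinetic energies from hν to obtain binding energies.
6. Quote an uncertainty that includes the fit and the precision of the reference value.

Moving to the second band would gain you nothing here, since you would be giving up a sharp, securely assigned line for the maximum of a broader envelope. This spectrum also needs no comparison scan at another photon energy. Calibrate on the origin as planned and put the figure in your chapter.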